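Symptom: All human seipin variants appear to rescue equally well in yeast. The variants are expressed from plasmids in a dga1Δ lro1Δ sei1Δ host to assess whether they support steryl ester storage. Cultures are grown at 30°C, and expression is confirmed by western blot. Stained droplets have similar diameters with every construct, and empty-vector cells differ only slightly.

Likely cause: There is hardly any defect to rescue. At 30°C this host forms too few droplets, of too small a size, for missing seipin to show clearly.

Fix: Repeat with 24 hours of growth at 37°C, which boosts steryl ester and droplet abundance. Confirm that cells survive and reach stationary phase. Before scoring variants, check that a yeast SEI1 control gains droplets and that empty-vector cells show both tiny and oversized ones. Compare entire distributions. Human seipin may behave differently, so establish rescue by the normal human protein first.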